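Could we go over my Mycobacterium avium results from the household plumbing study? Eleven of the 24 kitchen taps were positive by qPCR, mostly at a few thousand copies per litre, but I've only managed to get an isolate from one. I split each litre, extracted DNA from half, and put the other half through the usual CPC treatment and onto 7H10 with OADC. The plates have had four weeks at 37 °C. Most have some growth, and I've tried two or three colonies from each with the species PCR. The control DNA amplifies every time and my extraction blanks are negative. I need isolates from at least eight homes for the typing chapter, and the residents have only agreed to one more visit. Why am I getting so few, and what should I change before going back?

My best bet is that other mycobacteria outnumber M. avium, so two or three picks miss it. Before going back:

1. PCR a sweep from each plate, including a spiked lysate to check inhibition. From positives, screen 20 to 30 colonies in pools, favouring tiny, smooth, transparent ones.
2. Keep the plates bagged and incubating to eight weeks, as stressed cells emerge late.
3. If sweeps stay negative, suspect CPC losses or dead cells behind the qPCR signal. Check recovery from spiked tap water using 0.005% CPC for 30 minutes.

Then revisit all eleven homes for several litres of first-draw water, hot water and aerator swabs. Plate with CPC, and without it on 7H10 with PANTA, at 37 and 42 °C (which favours M. avium). Other CPC survivors can dominate plates from stagnant water, so if your current colonies are mostly not acid-fast, collect flushed samples too and also plate CPC-treated portions with PANTA. Refrigerate spare concentrate for another attempt.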